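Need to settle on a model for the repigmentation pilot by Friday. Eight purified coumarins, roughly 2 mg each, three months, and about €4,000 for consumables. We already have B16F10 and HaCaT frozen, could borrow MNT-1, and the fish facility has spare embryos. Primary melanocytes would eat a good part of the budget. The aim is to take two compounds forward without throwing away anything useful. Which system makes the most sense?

I'd use zebrafish embryos as the main screen, with an MNT-1 and HaCaT co-culture as a cheap human cross-check. Eight compounds are few enough to run through both, and melanoma cells alone would miss anything acting through neighbouring cells or melanocyte precursors. Your 2 mg gives roughly 0.8 mL of a 10 mM stock, which covers everything.

Depigment embryos with 200 µM PTU from about 24 to 48 hours post-fertilisation, wash well, then treat at 1, 10 and 30 µM in 0.3% DMSO, with about 15 per group and three clutches. Image 24 and 48 hours later, before the controls fully recover. Count melanophores as well as measuring darkness, because pigment dispersion can mimic a hit. If regeneration is your real interest, ablate the melanocytes with 4-hydroxyanisole instead.

For the co-culture, start at one MNT-1 to five HaCaT and measure melanin and viability after four or five days, with forskolin as the positive control. MNT-1 is already dark, so switch to B16F10 if the window is too narrow. Co-culture may miss weak compounds that only amplify αMSH, so you can cheaply recheck negatives on B16F10 with an αMSH dose that does nothing alone (try 0.2 nM), against that dose by itself. Any furocoumarins deserve an extra low-dose UVA arm, or you could discard a psoralen-like compound.

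Keep anything that works in either system at a non-toxic dose, and favour those that work in both. Then spend what's left on one vial of primary melanocytes to choose the final two.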